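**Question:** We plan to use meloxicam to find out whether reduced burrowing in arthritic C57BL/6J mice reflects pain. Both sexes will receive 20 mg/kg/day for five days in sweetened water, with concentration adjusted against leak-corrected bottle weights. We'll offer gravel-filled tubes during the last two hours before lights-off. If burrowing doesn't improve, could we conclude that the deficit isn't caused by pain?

**Best answer:** Most people would ask whether the mice will take enough medicated water, but your bottle weights cover that. I'm more concerned that the animals set the dosing timetable. A drug that leaves the body quickly runs low whenever its recipients take a long break from consuming it.

For mice, that break is the light phase, and your test comes at its end. Pain could go unrelieved just when you measure it, and you'd wrongly decide that there had been none to relieve. Drug-induced illness might also discourage digging.

Meloxicam has a mouse half-life of about 2.3 hours, so even full daily intake usually leaves late-day plasma below the estimated therapeutic range. Don't simply move the test or strengthen the solution, because five days at your dose can cause gut inflammation and serious illness, particularly in females. Discuss carprofen with your veterinarian, confirm its levels at the ends of both the dark and light phases, and include treated healthy mice to see whether it alters burrowing itself.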